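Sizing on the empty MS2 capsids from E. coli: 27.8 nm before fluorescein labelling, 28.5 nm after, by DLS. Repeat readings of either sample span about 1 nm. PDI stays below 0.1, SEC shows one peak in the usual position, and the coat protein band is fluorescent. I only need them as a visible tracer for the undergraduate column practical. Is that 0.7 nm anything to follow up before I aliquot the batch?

No, go ahead and aliquot. The 0.7 nm difference is within the spread of your repeat readings, and both values are right for MS2. The low PDI and single SEC peak in the usual position indicate assembled, unaggregated capsids, and the fluorescent band shows that the dye is attached to the coat protein.

A few things will help the practical run smoothly:

1. Make one aliquot per session or bench, with a few spares, in amber or foil-wrapped tubes, because fluorescein fades in room light.

2. Keep them at 4 °C if the class is within a few weeks. For longer storage, snap-freeze with about 10% glycerol, keep at minus 80 °C and thaw each tube only once.

3. Use a running buffer at pH 7.5 to 8, since fluorescein becomes much dimmer in acid.

4. Choose the aliquot size by running one sample on the students' column, loading about 1 to 2% of the bed volume for a tight band. It will dilute as it travels, so if the yellow is faint, use a blue LED torch and an orange filter.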